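A target can seem scarce or stubborn merely because the treatment cannot get to it. Two things I've been reading suggest as much.

Arabidopsis leaf hairs detached by gentle stirring stay mostly pale after a few minutes in a pectin stain, while vortexed ones colour quickly. Given an hour, both stain. The undamaged cells probably just admit dye more slowly.

RNA prepared from sputum can carry bacterial DNA through a DNA-removal column, probably because the bacteria remain unbroken in the lysis buffer. Smashing them with small ceramic beads beforehand lets the column clear it. In both, the outcome seems to depend on how open the cells are.

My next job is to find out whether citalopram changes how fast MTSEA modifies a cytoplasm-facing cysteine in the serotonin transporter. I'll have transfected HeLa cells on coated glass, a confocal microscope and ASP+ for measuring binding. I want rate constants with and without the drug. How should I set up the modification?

I too need something outside a cell to meet something inside, and restricted passage will make the response look small. My plasma membrane stands where the hair's surface and the bacterial wall stood. I could underestimate both rates, or record differences in entry as differences in conformation. Nor can I simply smash the cells, since I need their membranes for imaging.

Despite its permeant reputation, MTSEA can inhibit only partly at millimolar levels if permeabilisation falls short. I'll therefore start with digitonin from zero to beyond 25 µg/mL, testing 1 µM to 5 mM MTSEA for five minutes at each dose. Each curve gets its own detergent-only reference. I'll take the lowest dose that maximises inhibition while leaving fluoxetine-sensitive membrane binding. Only then will I compare rates, including citalopram during modification and washing it out before the binding assay.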